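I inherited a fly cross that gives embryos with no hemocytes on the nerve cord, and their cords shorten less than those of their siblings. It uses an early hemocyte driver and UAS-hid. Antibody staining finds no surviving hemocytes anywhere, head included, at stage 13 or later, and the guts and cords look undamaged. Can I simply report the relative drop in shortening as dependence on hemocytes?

A bare cord can mean that hemocytes are gone or that they are stuck in the head. Stuck cells, as with dominant-negative Rac, keep piling up collagen IV, and the associated gut and cord damage makes the requirement look too large. Your stains show that the cells were gone, even from the head, before condensation began, so yes, go ahead.

Divide each cord's lost length by its original length over the same age window, average by genotype, and report one minus the ratio of the hid mean to the sibling mean.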